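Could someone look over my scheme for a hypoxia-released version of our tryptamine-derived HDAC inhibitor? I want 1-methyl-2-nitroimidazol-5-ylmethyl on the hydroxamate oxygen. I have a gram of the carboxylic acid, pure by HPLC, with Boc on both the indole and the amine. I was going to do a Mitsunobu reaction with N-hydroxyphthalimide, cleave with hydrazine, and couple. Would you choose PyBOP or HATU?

I would choose neither, because the alkoxyamine you would release is unstable, even though its nitrobenzyl cousin couples nicely. Take your acid to the hydroxamic acid with CDI and hydroxylamine hydrochloride, leaving both Boc groups on. Then use NaH in dry DMF at −5 °C, add the chloromethyl nitroimidazole after 20 minutes, and give it 18 hours at room temperature. You still get attachment through oxygen, usually in 70–85% yield. Try a little first, with 1.0–1.1 equivalents of each, since generality is unproven. Never heat or scale up NaH/DMF, which can run away.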